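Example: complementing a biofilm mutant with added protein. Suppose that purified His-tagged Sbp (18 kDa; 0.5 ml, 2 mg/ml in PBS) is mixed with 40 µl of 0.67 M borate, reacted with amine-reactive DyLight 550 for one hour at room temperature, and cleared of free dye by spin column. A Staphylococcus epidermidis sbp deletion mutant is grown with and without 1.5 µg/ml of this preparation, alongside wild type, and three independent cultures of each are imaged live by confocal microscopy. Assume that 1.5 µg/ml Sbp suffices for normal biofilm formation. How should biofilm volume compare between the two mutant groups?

The mutant cannot make Sbp, but Sbp works outside the cell, as part of the biofilm matrix and at the interface with the growth surface. Protein supplied in the medium can therefore reach the place where it is needed.

The added protein carries a dye, so it is worth asking whether it still behaves as Sbp. Amine-reactive DyLight modifies lysines and the amino terminus. To prevent rescue, it would have to block an essential site on most molecules, or label them so heavily that they misfolded or precipitated. The reaction contains 1 mg of protein, or about 56 nmol. The dye amount isn't stated, but a vial sized for labelling 1 mg of antibody would supply roughly one dye per Sbp molecule, and not all of it would react. Labelling at that level is spread over different amines, leaving any particular site free on most molecules. Substantial loss of function is unlikely, and the short His tag is also usually tolerated.

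Nor should the reaction buffer affect the cultures. Going from about 2 mg/ml to 1.5 µg/ml is a dilution of more than a thousandfold. Even if all of the roughly 50 mM borate passed through the column, only about 40 µM would reach the cells, too little to alter growth or the pH of the medium.

The supplemented mutant thus receives functional Sbp at a concentration sufficient for normal biofilm formation, while the untreated mutant has none. Comparing the volume occupied by cells across the three cultures, the mutant given labelled Sbp should form clearly more biofilm than the untreated mutant, reaching approximately the wild-type level.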